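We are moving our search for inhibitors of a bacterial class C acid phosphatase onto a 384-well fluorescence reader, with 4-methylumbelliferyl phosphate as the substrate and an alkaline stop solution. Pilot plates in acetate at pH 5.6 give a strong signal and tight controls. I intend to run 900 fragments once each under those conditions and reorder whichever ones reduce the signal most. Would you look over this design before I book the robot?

Run the whole library at pH 8 as well. Changing the detector leaves the enzyme's behaviour unchanged: a fragment may do nothing, or stimulate, in acid yet inhibit in mild alkali. Use Tris for the second set, incubating longer if necessary while staying linear. Stop both sets to the same final pH, subtract blanks, and divide by vehicle controls from the matching buffer. Retain fragments that inhibit on repeat at either pH, without averaging. How often effects reverse is unknown, and only paired plates will reveal it for your library.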